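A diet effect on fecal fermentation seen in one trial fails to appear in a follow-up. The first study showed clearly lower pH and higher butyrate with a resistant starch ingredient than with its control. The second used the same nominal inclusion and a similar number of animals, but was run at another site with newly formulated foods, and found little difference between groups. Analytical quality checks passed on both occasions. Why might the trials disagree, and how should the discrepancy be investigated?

My first suspicion is that the second food delivered less resistant starch. The same inclusion doesn't guarantee the same dose after processing. Native granular starches, especially raw potato, lose resistance when cooked, and modest changes in extrusion moisture, heat or shear can matter greatly. A different ingredient lot could add to this.

Next most likely is a smaller contrast with the control. If the new base formula contains more legumes, beet pulp or other fermentable material, both groups may already be fermenting plenty of carbohydrate.

Sample handling comes third. Delayed collection or freezing changes pH and SCFA, and laboratory quality checks won't detect that. Finally, the animals may differ in microbiota, previous diet or intake, or the first trial may have overestimated the effect, leaving a similarly sized repeat underpowered.

Start with the existing data. Compare the effect estimates and confidence intervals and test the diet by trial interaction, since one significant and one nonsignificant result need not conflict. Then look at the group means on the same moisture basis. A second control with already low pH and high butyrate suggests background fermentation, while a test group resembling the original control suggests a lost dose. If these were dogs and the first control replaced starch with a lot of glucose, diarrhea could have raised its fecal pH and lowered SCFA, mimicking a resistant starch benefit. Such diets don't always cause diarrhea, so check that group's stool scores and dry matter.

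The most decisive step is to assay retained samples of all four finished foods together for resistant starch, using a method such as AOAC 2002.02, along with total dietary fiber and starch gelatinization. Calculate actual intake per kilogram of body weight, bearing in mind that storage can alter old samples. Compare the processing records, adaptation periods, antibiotic histories and times to freezing as well.

If the dose was lost, use gentler processing, a more heat-stable source, or add the ingredient after cooking, and verify the food before feeding. If foods and handling match, run a crossover at both sites using one batch of each food, with three to four weeks per period and fresh stools from three days. Power it for a smaller effect than you first saw.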